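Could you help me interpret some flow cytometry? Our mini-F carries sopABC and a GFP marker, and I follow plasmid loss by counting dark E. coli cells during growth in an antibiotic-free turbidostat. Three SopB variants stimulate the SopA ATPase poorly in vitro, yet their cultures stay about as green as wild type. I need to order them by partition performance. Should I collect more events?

Change the constructs first, because expressing partition genes beside their centromere can conceal substantial defects, even under a constitutive promoter.

Keep GFP and sopC on a mini-F lacking sopAB and killing genes. Supply each complete operon from a compatible low-copy vector, tuning expression until wild type fully stabilizes the reporter, with empty vector as the ceiling for loss. Select only for that vector. From green fractions F over n generations, calculate loss as 1 − (Fₙ/F₀)^(1/n).

Differences may reach hundreds-fold, though few alleles have been examined. Report this sensitized ranking alongside your original rates, which show natural tolerance.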